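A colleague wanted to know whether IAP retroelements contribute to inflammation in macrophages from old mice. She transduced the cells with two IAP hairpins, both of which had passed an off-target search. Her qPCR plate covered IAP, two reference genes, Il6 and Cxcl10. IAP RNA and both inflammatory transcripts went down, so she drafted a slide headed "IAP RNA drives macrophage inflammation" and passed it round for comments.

The heading is premature. Silencing IAP might also lower unrelated endogenous retroviruses by weakening the interferon or NF-κB signals that drive their promoters. That mechanism is unproven, but a sequence search cannot exclude it. She should assay about five other families expressed in these macrophages, including distant ones, with primers that cannot amplify IAP and with no-reverse-transcriptase controls. For each hairpin, she should calculate 2^(−ΔΔCt) against the non-targeting control, counting a family as spared only if its confidence interval excludes a meaningful drop. If others fall, the slide should credit reduced expression of several families after IAP targeting.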